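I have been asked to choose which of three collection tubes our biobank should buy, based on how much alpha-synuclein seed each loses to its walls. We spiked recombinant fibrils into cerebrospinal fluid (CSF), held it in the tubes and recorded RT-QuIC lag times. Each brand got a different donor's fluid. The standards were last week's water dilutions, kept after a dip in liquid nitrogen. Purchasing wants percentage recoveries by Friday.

I cannot trust those recoveries yet. One freeze-thaw can markedly speed up fibrils diluted in water, especially weak dilutions, and five do more. Fibrils in CSF show no obvious change, so my curve could invent losses. That evidence is thin, so I will check frozen against fresh dilutions.

CSF itself speeds or slows seeding, depending on the laboratory, and donor differences could masquerade as tube differences. I will spike several seed-negative donors' fluid equally, alongside water, and test every brand within each donor against fresh standards in that CSF. Quantities compared across donors stay approximate.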